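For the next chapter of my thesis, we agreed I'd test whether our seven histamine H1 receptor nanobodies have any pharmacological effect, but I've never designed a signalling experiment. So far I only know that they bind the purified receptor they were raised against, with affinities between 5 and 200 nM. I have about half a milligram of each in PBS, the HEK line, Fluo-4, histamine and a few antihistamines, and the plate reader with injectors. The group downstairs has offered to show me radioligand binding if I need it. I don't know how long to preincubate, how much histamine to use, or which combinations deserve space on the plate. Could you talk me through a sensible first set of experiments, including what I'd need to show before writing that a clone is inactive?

Start by checking by flow which clones bind intact H1-expressing cells, because a cytoplasmic binder will look inactive when added outside. Transfect H1 if your line doesn't already express it. Some outside binders may need a particular drug in the pocket, so stain with vehicle, histamine, your antihistamines and the exact ligand used in purification, even if it was washed out. Keep each saturating (usually 5 to 10 µM, more for histamine) through washes and acquisition.

Load cells with 2 µM Fluo-4 AM for 45 minutes at 37°C in HBSS with HEPES and 2.5 mM probenecid. Run histamine from 1 nM to 100 µM to find the EC20 and EC80, reading for two minutes and using each well once.

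Then add each nanobody at 3 µM (about 5 µg per 100 µl well) while recording, to catch agonism. After 30 minutes, inject EC80 histamine to detect inhibition, or EC20 to detect enhancement. Use triplicates, with matched PBS, an irrelevant nanobody, 1 µM mepyramine and untransfected cells as controls. Titrate any hits, check that they spare the carbachol response, and run full histamine curves at several nanobody concentrations. If a clone needs an antihistamine to bind, titrate that drug against EC80 histamine with and without nanobody.

To call a clone inactive, show that it binds those cells under your assay's ligand conditions, that you used at least ten times its cellular Kd, and that it does nothing in three independent experiments with working controls. Even then, write "no detectable effect on calcium signalling", since calcium misses inverse agonism and arrestin effects.

Take up the radioligand offer for hits and for clones that don't stain. Membranes expose both faces, so histamine competition against tritiated mepyramine can reveal intracellular modulators, which you could then express as intrabodies. For drug-dependent clones, measure that drug's dissociation if it's available radiolabelled, since a nanobody can slow it without clearly changing signalling.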